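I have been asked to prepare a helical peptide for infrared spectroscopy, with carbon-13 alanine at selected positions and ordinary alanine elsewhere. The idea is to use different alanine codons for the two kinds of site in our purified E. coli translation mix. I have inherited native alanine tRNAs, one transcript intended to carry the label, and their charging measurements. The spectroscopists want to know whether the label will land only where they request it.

Good charging does not tell me who wins each codon. The easy route would be to put the labelled transcript beside a native isoacceptor, removing only the broad wobble reader. But a native tRNA can beat a transcript even through a mismatch, probably thanks to its modifications, and that would dilute my label.

My main decision is therefore to make every competing alanine tRNA as a transcript. I also need hyperaccurate S12 ribosomes, since transcripts can still misread on ordinary ones. These ribosomes would not reliably rescue a mixed set: with the anticodon base written first, they refuse G:A at the third position but accept C:A, as well as expanded reading by uridine 5-oxyacetic acid. I will watch the A-ending codon most closely.

1. I will charge each transcript separately with a different alanine isotopologue.
2. I will pool them, derivatize a sample, digest it with nuclease P1 and confirm equal charged amounts by mass spectrometry.
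3. I will translate one reporter per codon for 30 minutes at 37 °C with about 5 µM of each tRNA. Leaving out free alanine and its synthetase prevents recharging from scrambling the labels.
4. I will subtract natural isotope overlap between peptides within four daltons. Each tRNA's share is then its corrected intensity divided by the sum for all competitors.
5. I will allocate codons to their dominant readers and check the product mass from a template combining them.

If we later switch to a non-canonical probe, I must recheck fidelity, starting near 10–15 µM per tRNA and raising any loser toward 30 µM. I should then allow for yields of only about a quarter of normal.

Support for this approach comes from leucine and valine in vitro, with little on mixed sets. Alanine may not divide cleanly, so I will promise nothing until I have measured the shares.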